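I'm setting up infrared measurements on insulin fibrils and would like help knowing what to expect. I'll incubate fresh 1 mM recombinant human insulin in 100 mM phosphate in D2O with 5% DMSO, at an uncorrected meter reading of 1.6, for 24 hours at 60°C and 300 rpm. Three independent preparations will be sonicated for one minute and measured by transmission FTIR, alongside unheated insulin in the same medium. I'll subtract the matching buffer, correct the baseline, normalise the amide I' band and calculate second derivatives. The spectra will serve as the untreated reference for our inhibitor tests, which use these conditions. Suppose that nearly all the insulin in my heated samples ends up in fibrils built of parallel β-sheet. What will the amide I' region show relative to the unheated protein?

The 5% DMSO stands out, because cosolvents can change how quickly insulin aggregates and which fibril form it adopts. To alter this prediction, though, it would have to change the secondary structure, and you have specified nearly complete conversion to parallel β-sheet. Your inhibitor tests share the medium, so this is the right reference, and DMSO has no strong amide I' absorption.

Unheated insulin should give a broad, mainly α-helical band near 1650 cm⁻¹. After heating, expect a narrower, dominant band at roughly 1620–1630 cm⁻¹, with much less intensity near 1650 cm⁻¹. The second derivative will show a deep minimum at the new position, possibly with weaker features around 1660–1675 cm⁻¹ from turns and other non-sheet segments. You should not see the distinct partner band near 1685–1695 cm⁻¹ associated with antiparallel sheet.

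Heating also completes deuteration of protected amides, but that shifts bands by only several wavenumbers, against roughly 20–30 cm⁻¹ for the structural change. All three preparations should show a clear conversion from helix to intermolecular β-sheet.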